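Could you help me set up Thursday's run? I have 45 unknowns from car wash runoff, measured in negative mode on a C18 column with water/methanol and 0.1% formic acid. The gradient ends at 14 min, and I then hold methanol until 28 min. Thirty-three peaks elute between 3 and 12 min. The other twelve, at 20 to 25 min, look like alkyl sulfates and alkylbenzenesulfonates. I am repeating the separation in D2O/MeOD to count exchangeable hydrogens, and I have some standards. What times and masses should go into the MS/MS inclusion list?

Give your twelve late peaks a window that opens at 12 min, before the gradient finishes. Surfactants with a polar head and a long apolar tail that normally elute in the methanol hold can come out up to about 10 min earlier in D2O/MeOD, bunched into sharper peaks near the gradient's end. If you copy their usual times, the instrument may look for them long after they have passed.

1. Label every peak by its likely structure and by whether it elutes in the gradient or the hold.
2. Give the 33 gradient peaks their normal times ±0.4 min to start with.
3. Acquire all twelve hold peaks from 12 to about 27 min. Look for them first at 14 to 17 min, but keep the late end open, because some compounds stay put.
4. For each plausible number n of hydrogens on O, N or S in the neutral molecule, add (n−1) × 1.00628 to the normal m/z to get [M−D]⁻. Your suspected acids have n = 1, so their masses should not change. Isolate about 1 m/z, and remember that a carbon-13 peak lies only 0.0029 Da below a single deuterium shift.
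5. Inject your standards, including late surfactants, in both eluents. Plot deuterated against normal retention, and narrow the gradient and hold windows separately.
6. Accept a pair when accurate mass and fragments correspond and its homologues move consistently. Fragments can gain deuterium in the collision cell, so take the count from the precursor.

Keep the inclusion list, since signals fall by about half on average and weak negative ions can vanish. If a late peak seems absent, search the earlier full-scan data before lengthening the run.

The evidence for the large shift comes from one laboratory and column type, and its mechanism is unsettled. Your standards will show its direction and size on your system.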